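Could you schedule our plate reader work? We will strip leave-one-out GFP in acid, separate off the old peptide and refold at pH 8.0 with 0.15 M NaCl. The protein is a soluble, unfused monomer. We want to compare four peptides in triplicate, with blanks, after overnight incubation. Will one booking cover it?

Refolding an emptied sensor in modest salt can go wrong when a nearby solid offers competing contacts. Beads meant to capture lead, for instance, gather other metals indiscriminately in dilute buffer. In Ubx fibers, negative residues around GFP's empty pocket apparently attach to the positive scaffold. Those fibers need 1.0–1.25 M NaCl for stripping and refolding, with 0.5 M insufficient and 1.5 M giving high background.

That blockage requires a scaffold, however, and your protein refolds free in solution. Keep your usual buffer and make one booking for the morning after adding peptide. Fill twelve sample wells and three peptide-free wells from a single refolded batch, and read all fifteen at the same gain.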